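Does a stronger signal mean that more is coming in? At certain chromatin boundaries in fly cells, the histone variant H3.3, usually a sign of rapid nucleosome replacement, peaks where replacement is actually slower than nearby. Possibly the long-lived nucleosomes there favour this variant.

Likewise, in uridine uptake assays, a drug that blocks the cells' background transporters can increase the uridine found in control cells, possibly by preventing its escape. Both readings may reflect how long something stays as well as how often it arrives.

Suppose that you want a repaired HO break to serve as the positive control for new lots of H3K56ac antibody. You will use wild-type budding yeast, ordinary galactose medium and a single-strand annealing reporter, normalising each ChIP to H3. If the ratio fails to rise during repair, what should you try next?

This control assumes that arrival guarantees abundance.

| Case | Arrival | Departure |
|---|---|---|
| Boundary | H3.3 deposition | Nucleosome replacement |
| Uptake | Uridine entry | Uridine escape |
| Break | Acetylated H3 deposition | Deacetylation |

Slow departure may inflate the first two readings. Fast departure would deflate yours, and you could discard a good antibody.

A flat ratio is in fact normal here, because sirtuins seem to remove H3K56ac almost as it is deposited. Before changing lots, repeat with and without 25 mM nicotinamide, keeping this sirtuin inhibitor present from before reassembly. Sample frequently when repair product appears, as the rise soon subsides even with treatment. The drug can raise acetylation elsewhere, so include an uncut locus. If the treated trace is also flat, check inhibitor activity on a bulk H3K56ac immunoblot, and antibody specificity with an rtt109 deletion.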